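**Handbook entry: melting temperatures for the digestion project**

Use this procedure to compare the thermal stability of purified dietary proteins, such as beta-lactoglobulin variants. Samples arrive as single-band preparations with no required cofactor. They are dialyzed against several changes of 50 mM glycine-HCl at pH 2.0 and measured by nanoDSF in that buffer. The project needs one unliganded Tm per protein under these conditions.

1. Confirm that the final sample is at pH 2.0, because Tm can depend steeply on acidity and the pH determines what preparation is needed. Above about pH 6.5, surface histidines more readily hold stray metals such as zinc, which can raise Tm and warrant comparing Chelex-treated with untreated protein. At pH 2.0, histidines, amines and most carboxylates are protonated and do not appreciably bind trace zinc. Use the dialyzed sample directly.
2. Dilute all proteins to the same concentration with the final dialysis buffer. This keeps differences in acidity, salt and concentration out of the comparison.
3. Spin the samples and load three capillaries per protein. Spinning removes particles, and replicates show how large a difference must be to count.
4. Heat every sample at the same ramp rate, since apparent Tm can change with heating speed.
5. Report the mean Tm and scatter with the preparation method, buffer and pH. The value applies only to these conditions, so revisit the metal question if the project moves to neutral pH.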